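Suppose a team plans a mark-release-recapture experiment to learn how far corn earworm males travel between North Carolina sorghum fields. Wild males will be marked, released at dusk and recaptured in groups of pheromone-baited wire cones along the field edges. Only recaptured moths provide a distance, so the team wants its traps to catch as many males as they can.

1. Why might good lures not be enough? Males also rely on sight at night, and in such fields bare cones catch fewer than cones covered in white cheesecloth.

2. What improvement should the team expect? Catches can rise about 1.4-fold, 1.8-fold or fivefold. The cause of that range is unsettled, so they should assume a small rise.

3. What should they do before releasing moths? They should wrap cone and collector in white or yellow, rotate these traps with bare ones for six nights, and adopt a wrap only if it consistently comes out ahead.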